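A botanist freezing a feeding aphid in place would expect pouring liquid nitrogen straight onto it to work best. Instead, the stream tends to dislodge the insect and pull out the mouthparts that mark its feeding site. A hold that suffices at rest can fail under force.

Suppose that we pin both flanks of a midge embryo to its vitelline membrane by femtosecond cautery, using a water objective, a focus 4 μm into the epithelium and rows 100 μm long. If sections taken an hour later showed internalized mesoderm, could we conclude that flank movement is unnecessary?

This plan also depends on a grip surviving a later load.

| Aphid | Embryo |
|---|---|
| Mouthparts in leaf | Tissue joined to membrane |
| Nitrogen stream | Pull of invagination |
| Marker lost | Restraint lost |

We could not conclude it, since freed flanks might have allowed internalization.

The aphid can be sheltered behind its leaf, but an anchor has to bear its load. In Drosophila, that depends on depth: cautery 2–5 μm into the tissue restrains it only temporarily, while cautery at the tissue–membrane interface lasts through invagination. Midges may differ, so pilot both depths. Start at the interface, film each row throughout, and draw conclusions only from embryos in which neither row moves.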